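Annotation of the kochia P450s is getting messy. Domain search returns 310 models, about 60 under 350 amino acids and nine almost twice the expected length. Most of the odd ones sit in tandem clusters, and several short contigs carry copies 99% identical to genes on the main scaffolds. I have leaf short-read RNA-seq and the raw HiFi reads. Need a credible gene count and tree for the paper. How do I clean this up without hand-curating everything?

Remove redundant haplotypes first, re-predict the P450 loci from homology, and hand-curate only what still fails. The short contigs are probably haplotigs, the long models fused tandem neighbors, and the short ones a mix of split genes and pseudogenes.

1. Map the HiFi reads with minimap2 and run purge_dups. If a short contig and its scaffold match each have about half the usual depth and share flanking sequence, count them once. Full depth at both supports a real duplication, so don't collapse on 99% identity alone. Compare BUSCO before and after to catch overpurging.
2. Align curated, full-length P450s from beet, spinach, quinoa and Arabidopsis to the genome with miniprot. Two complete alignments within one model indicate a fusion, while one spanning adjacent models indicates a split. This also finds unannotated copies.
3. Add splice evidence with HISAT2 and StringTie, favoring the protein alignments where transcripts bridge neighbors. Lack of leaf expression is no reason to drop a gene, since many P450s are root-specific or inducible.
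4. Automatically accept models of roughly 450 to 600 residues with start and stop codons, one near-complete P450 domain, and the heme-binding and K-helix motifs. Allow for atypical families such as CYP74.
5. Inspect the remainder in IGV or Apollo, including all nine long models. That will probably be a few dozen loci. Check frameshifts and premature stops against the HiFi reads before calling pseudogenes, and label models cut off by gaps as partial. If clusters show excess depth or clipped reads, reassemble with hifiasm or report their counts as minimums.
6. Align one protein per intact locus with named references in MAFFT, trim lightly, and run IQ-TREE with model selection and 1,000 ultrafast bootstraps. Recheck unusually long branches, which often expose remaining bad models.

Report intact genes as the headline count, with partials, pseudogenes and removed alleles listed separately. Send the final proteins to David Nelson for official CYP names before making figures, so you only label them once.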